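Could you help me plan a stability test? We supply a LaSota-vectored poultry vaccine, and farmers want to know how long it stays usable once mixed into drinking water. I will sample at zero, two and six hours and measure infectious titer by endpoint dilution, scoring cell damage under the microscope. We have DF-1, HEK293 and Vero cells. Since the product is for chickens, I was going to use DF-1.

Matching the cells to the host is the usual choice, but it does not guarantee visible damage. Infected DF-1 cells may look normal, making good vaccine seem dead. HEK293 may show only isolated rounded cells and read low, even if a GFP version titrates well on them.

Use adherent Vero cells in serum-free VP-SFM with glutamine. Seed 15,000 per well in 100 µL. The next day, replace the medium with 100 µL of tenfold sample dilutions containing 1 µg/mL TPCK-trypsin, using eight wells each. Give mocks the same trypsin and matching dilutions of your water. Incubate at 37°C, and on days 4 and 7 score aggregates or monolayer disruption absent from mocks.

For this volume and spacing, log10(TCID50/mL) = x + S + 0.5. Here x is the log10 reciprocal of the last fully positive dilution, and S sums the positive fractions from that dilution onward, inclusive.

Evidence for this choice covers few constructs, so first titrate freshly reconstituted vaccine on triplicate plates across your cells and media. Keep the combination with clear, early damage, the highest titer and healthy mocks.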